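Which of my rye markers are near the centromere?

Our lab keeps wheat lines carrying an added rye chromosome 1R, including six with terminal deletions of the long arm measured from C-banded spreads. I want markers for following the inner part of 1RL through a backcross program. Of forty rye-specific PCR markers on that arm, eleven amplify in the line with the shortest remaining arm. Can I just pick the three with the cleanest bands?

True terminal deletions form a nested set, so whatever survives on a short remnant must also survive on every longer one. Use that to test your eleven before picking. A broken arm can regain a distal scrap too small for C-banding to reveal, and a marker on it amplifies just as cleanly as a proximal one. Wheat 4AL-13 is an example. I don't know how often this occurs in rye stocks, but your panel lets you check.

Run all forty markers on all six lines, with intact 1R, telosomic and rye-free wheat controls. Make a table and shuffle the lines until it has the fewest nesting violations. Trust that table over the measured fraction lengths for what each line contains and which break comes first.

Choose only markers present in the most deleted line and all the others. If one is missing from longer arms, retest it and locate it using those lines. A group behaving alike suggests a retained fragment and belongs in a separate bin. Fragments without any of your markers will stay invisible.

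Confirm your final three against a rye assembly or genetic map before using them for selection.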